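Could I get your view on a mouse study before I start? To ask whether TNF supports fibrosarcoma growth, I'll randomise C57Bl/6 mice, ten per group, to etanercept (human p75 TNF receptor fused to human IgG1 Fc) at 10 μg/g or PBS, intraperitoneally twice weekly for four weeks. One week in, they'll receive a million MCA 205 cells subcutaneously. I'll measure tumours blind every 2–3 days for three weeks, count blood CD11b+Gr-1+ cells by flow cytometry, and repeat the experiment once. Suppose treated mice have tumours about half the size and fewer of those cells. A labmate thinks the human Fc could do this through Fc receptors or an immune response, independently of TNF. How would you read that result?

Let's follow the drug. We inject roughly 200 μg per mouse, it reaches the circulation, and its receptor portion binds mouse TNF in large excess. Its Fc can engage mouse Fc receptors, but it joins several milligrams of endogenous IgG, and etanercept forms few large complexes. Fc-driven immunomodulation generally needs roughly a hundred times this dose, so halving tumours that way is unlikely.

Over four weeks, mice may make antibodies against the human protein. Those would mainly clear or neutralise it, shrinking the effect, and MCA 205 carries no human antigen for them to attack. Etanercept also captures lymphotoxin-α3, so we cannot strictly assign everything to TNF, although TNF is the likelier contributor.

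Finally, we reach the blood count. Tumours themselves expand CD11b+Gr-1+ cells, so fewer cells could simply follow from smaller tumours.

We would read a repeated halving as good evidence that TNF blockade slows establishment or growth of this fibrosarcoma, with your labmate's explanation a remote alternative. A matched human IgG1 arm would test it directly, but the study is reasonable as planned. We would report the myeloid fall as an accompanying change, and compare mice at matched tumour sizes before suggesting that it causes the benefit.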